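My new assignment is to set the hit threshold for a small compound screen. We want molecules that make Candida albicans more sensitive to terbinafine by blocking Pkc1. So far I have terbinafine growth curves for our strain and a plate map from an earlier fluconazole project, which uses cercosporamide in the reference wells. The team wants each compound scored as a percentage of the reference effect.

Every score will depend on those reference wells, so I have to settle them first. Cercosporamide may produce no sensitization with terbinafine, which would leave me dividing by roughly zero. There are also reports that it rescues hypersensitive mutants from the drug. Its selectivity and its record with fluconazole are no guarantee, even though both antifungals target sterol synthesis.

I'll make staurosporine the reference. I'll run doubling doses from about 5 to 1,000 ng/mL and keep the highest that costs only about a tenth of growth. Then I'll check that it lowers the terbinafine MIC80 after 48 hours at 30°C, dividing blank-corrected OD600 by the corresponding terbinafine-free control. Only then can I set a threshold.

The case against cercosporamide rests on little data, so I'll give it a pilot row and watch for extra growth where terbinafine normally inhibits. Any future change of antifungal gets a fresh compatibility check. I also can't call hits Pkc1 inhibitors just because they resemble something as unselective as staurosporine.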